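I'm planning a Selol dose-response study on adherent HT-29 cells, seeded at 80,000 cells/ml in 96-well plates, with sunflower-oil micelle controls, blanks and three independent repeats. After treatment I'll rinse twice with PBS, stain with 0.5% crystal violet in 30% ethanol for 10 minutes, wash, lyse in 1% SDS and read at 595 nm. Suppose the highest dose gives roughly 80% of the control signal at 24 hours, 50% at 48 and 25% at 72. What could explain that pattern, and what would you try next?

The obvious reading is that Selol progressively reduces cell number relative to control, by slowing division, killing cells or both. Crystal violet measures attached biomass, so arrest alone could produce your pattern. If controls double roughly daily, they reach 2, 4 and 8 times their starting amount, while treated wells reach 1.6, 2 and 2.

Could the rinses be removing loosened but living cells and mimicking that effect? Three quarters of the signal would have to wash away alive, which is unlikely for firmly adherent HT-29 cells rinsed gently. Your micelle controls receive the same washes and account for the oil carrier. Crowded controls at 72 hours would tend to understate the effect.

Next, stain a plate at the time of dosing, since a later fall below that signal indicates net cell loss. Then measure EdU incorporation and annexin V/propidium iodide staining, including floating cells, and test regrowth after washout. The reading of a real, time-dependent inhibition holds, and these experiments will tell you how much is arrest and how much is death.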